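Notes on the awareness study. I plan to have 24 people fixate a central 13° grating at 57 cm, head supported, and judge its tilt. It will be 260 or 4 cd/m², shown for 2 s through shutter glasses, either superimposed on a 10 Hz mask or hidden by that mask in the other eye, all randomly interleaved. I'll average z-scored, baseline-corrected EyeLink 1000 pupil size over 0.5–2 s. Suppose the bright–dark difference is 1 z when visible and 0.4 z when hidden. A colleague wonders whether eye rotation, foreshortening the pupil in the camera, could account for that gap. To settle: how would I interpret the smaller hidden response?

Your colleague is right that video pupillometry assumes a steady viewing angle, since apparent pupil area shrinks roughly with the cosine of the angle to the camera. That matters in reading or free viewing, but your observers fixate centrally with their heads supported. With a camera roughly 20° off axis, a 1° gaze shift changes area by about 0.6%, and even looking at the grating's edge changes it by only about 5%. A 65-fold luminance difference should change area by tens of percent. To remove 60% of that response, gaze would have to shift by many degrees, differently for bright and dark gratings, and differently again when they are hidden. That is implausible, and your gaze records can confirm it.

The method also assumes comparable optics and light input. Shutter glasses dim the display and can degrade tracking, but they are worn throughout, the mask appears in both conditions, and interleaving equalises prior adaptation. Slight leakage between the eyes would be far too small to produce this gap. Occasional breakthrough of the bright grating would tend to enlarge the hidden response, so use the tilt judgements to check that suppression held.

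I would interpret the result as a real attenuation of the pupil's luminance response under interocular suppression, to about 40% of its visible size, assuming you z-score across conditions together. The remainder fits a subcortical light reflex that continues without awareness, while the reduction fits cortical modulation of that reflex when the grating is suppressed. Foreshortening is not a credible explanation.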